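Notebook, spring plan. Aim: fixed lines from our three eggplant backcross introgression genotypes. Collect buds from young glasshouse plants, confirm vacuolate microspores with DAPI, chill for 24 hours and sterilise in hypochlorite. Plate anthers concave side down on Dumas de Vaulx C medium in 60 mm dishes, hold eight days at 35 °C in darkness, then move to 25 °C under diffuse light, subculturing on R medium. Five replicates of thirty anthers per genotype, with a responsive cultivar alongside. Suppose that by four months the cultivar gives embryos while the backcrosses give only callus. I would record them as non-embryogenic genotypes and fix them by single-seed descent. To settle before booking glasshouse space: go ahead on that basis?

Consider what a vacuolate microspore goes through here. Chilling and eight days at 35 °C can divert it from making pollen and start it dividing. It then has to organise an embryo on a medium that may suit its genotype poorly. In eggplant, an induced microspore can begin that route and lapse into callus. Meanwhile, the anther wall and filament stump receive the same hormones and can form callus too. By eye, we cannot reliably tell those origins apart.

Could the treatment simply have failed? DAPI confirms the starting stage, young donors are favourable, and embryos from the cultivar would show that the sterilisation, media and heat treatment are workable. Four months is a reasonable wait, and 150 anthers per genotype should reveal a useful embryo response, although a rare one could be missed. But what have we varied that could separate an incapable genotype from an unsuitable medium? Nothing, because every anther starts on C medium. Its auxin encourages callus from microspores and wall tissue alike, and the backcrosses may be more sensitive to it than the cultivar. Whichever tissue the callus comes from, it would leave open whether these microspores can form embryos without that push.

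I would therefore test a second induction medium before writing them off. Split each genotype's anthers between C medium and an auxin-free, low-sugar alternative, such as half-strength MS with 15 g/L sucrose and 2 mg/L zeatin riboside, and count embryos separately from callus. Success is not assured, but a few dishes could save several generations. We can start selfing in parallel so that no season is lost.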